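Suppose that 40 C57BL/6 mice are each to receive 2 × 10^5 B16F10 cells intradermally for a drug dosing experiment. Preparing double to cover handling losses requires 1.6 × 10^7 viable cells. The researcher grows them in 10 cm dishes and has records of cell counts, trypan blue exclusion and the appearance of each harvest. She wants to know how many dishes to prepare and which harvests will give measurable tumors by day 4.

Early tumor size depends roughly on three factors:

Tumor burden ≈ live cells delivered × fraction that establishes × subsequent expansion.

Trypan blue informs only the first. The other two depend on cell state, so equal live doses can produce unequal tumors.

State, in turn, depends on culture history. At 80–100% confluence, B16F10 becomes dendritic and less able to form tumors while still excluding dye. It follows that density must be capped at every passage. Since 80% is about 6 × 10^6 cells per dish, the number of dishes must exceed (1.6 × 10^7)/(6 × 10^6), or 2.7. Four dishes harvested at 4 × 10^6 each leave a margin.

Crowding also darkens the cells, so pellet color reveals something the count omits. Hence, accept gray-to-white pellets with at least 95% viability, and replace black ones with a fresh thaw whatever their viability.

This argument does not require melanin to cause the defect, and the limited evidence gives no dependable effect size. In another medium or subline, calibrate color against sparse cells and measured tumors.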